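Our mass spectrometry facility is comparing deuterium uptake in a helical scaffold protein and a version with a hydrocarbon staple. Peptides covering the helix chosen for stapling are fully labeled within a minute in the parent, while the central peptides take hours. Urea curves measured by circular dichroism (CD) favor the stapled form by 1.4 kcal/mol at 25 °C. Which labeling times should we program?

Most people would lengthen labeling tenfold, following exp(ΔΔG/RT). However, CD adds the loose helix's signal to the core's, so stapling can shift the curve without steadying the core. With rapid reclosing, core exchange follows k = K_open × k_intrinsic. If K_open barely changes, neither does k.

Treat tenfold as a likely ceiling. Label both proteins identically, densely from a quarter to three times the parent's core half-life. Add very early points for larger effects near the staple, and a few late ones. Evidence is thin, so compare both regions directly.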